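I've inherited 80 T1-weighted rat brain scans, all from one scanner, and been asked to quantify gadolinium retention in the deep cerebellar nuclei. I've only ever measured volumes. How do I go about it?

Measure the signal in the deep cerebellar nuclei relative to a reference region in the same scan. This ratio is the usual index of retention, but T1-weighted images alone cannot give a gadolinium concentration.

- Check the headers first. Sequence, TR, TE, flip angle, coil and voxel size should match, since ratios from different protocols are not directly comparable.
- Find each animal's agent, cumulative dose and time since injection, and identify baselines and untreated controls. Scans within a few days of dosing may reflect agent that is still clearing.
- Exclude scans with obvious motion, and apply the same bias field correction, such as N4, to the rest. This matters most with surface coils, where signal falls with depth.
- Outline the nuclei on both sides in ITK-SNAP or 3D Slicer, blinded to group and guided by the Paxinos and Watson atlas. Follow anatomy, because tracing whatever looks bright inflates the effect. Unlike in volumetry, stay about a voxel inside the boundary, and avoid the fourth ventricle and its choroid plexus.
- Place a larger reference region in the pons or adjacent brainstem, then divide the mean nuclear signal by the mean reference signal, averaging left and right.
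- Compare ratios with controls, or compare changes from baseline if you have them. Treat the animal as the unit, using a mixed model for repeated scans.

Start by measuring ten scans twice. Effects may be only a few percent, so your repeatability needs to be better than that. If the nuclei are hard to place, register everything to a study template and draw the regions once. Repeat the analysis with cerebellar cortex as the reference too, since no brain region is entirely free of retention.

Without controls or baselines, you can test for a dose trend, but a ratio above one does not itself demonstrate retention. Ask whether any tissue was kept, because ICP-MS measures total gadolinium, including forms that barely affect MRI signal. For future scans, add T1 mapping.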